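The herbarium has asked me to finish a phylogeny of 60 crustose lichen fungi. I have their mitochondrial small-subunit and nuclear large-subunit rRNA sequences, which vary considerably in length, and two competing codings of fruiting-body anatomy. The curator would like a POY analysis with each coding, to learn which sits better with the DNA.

For that comparison to mean anything, the DNA must be able to contradict either coding. With whole fragments free, even at uniform costs, each coding could pull the alignment its own way and look compatible. My first job is thus to establish homology from RNA folding and supply the same reliable sites, prealigned, to both runs. I will free just the doubtful loops and stems, individually, keeping unrelated helices apart. Anatomy can still sway those pieces, and improved accuracy is unproven, so I will compare the two implied alignments afterward.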